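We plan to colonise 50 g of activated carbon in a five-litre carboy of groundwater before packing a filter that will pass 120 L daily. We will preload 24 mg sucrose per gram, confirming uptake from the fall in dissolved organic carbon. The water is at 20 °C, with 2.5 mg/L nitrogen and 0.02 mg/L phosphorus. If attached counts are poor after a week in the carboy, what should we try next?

Failed loading is the usual suspect, but your uptake measurement will cover that. What strikes me is that you supply plenty of energy and leave everything else to one small ration. Growth on such a diet stalls, and the procedure gets the blame. Mouse pups separated and weaned early onto recovery gel grow poorly, yet do nearly normally on moistened chow, so their apparent separation effect is possibly malnutrition.

Your sugar requires around 60 mg nitrogen and 13 mg phosphorus altogether, and the carboy holds 12.5 and 0.1 mg. Poor counts would probably mean mineral starvation. Switching to LB broth would help in the carboy, but could cost you most of the biofilm obtainable in the filter.

Keep the sucrose and change how much water it meets. Limitation depends on the cumulative amount supplied, and eight days at your filter's flow bring 960 L, containing 2,400 mg nitrogen and about 19 mg phosphorus. Under those conditions adsorbed sucrose can support several times more biofilm than LB. Shake a fresh 50 g in 2.5 L of sterile 0.48 g/L sucrose for 24 hours, rinse, pack immediately and run once-through. Compare it with unloaded carbon near day eight, when counts should reach their temporary maximum.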